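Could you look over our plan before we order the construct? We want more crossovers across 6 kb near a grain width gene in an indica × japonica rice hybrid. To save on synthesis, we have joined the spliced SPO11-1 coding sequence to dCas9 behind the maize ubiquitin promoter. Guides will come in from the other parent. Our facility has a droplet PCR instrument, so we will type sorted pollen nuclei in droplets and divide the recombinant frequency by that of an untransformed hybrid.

Change the order to genomic SPO11-1 with all its introns. The spliced version can fail to support rice meiosis under that very promoter, so I would expect little or no stimulation from it.

Before crossing, transform callus from seeds of a spo11-1 heterozygote. Homozygous null regenerants should set seed with your fusion and stay sterile with dCas9 alone. Look for intact protein in anthers, as cleaved SPO11-1 might explain rescue. Then screen plenty of hybrids for full-length protein, individual guides and binding by ChIP-qPCR.

Droplets also need a background control. Mix pollen from both parents and process it alongside the two hybrids. It contains no true recombinants, yet may yield false calls as frequent as your real events. Express each rate per genotyped nucleus and use (test − mixture)/(untransformed − mixture). Your simple ratio would be biased toward one. Present both, with uncertainty from all three samples.

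Success is poorly established and differs among labs, so repeat with heterozygous progeny, including fusion carriers lacking guides, and confirm your baseline in F2 plants.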